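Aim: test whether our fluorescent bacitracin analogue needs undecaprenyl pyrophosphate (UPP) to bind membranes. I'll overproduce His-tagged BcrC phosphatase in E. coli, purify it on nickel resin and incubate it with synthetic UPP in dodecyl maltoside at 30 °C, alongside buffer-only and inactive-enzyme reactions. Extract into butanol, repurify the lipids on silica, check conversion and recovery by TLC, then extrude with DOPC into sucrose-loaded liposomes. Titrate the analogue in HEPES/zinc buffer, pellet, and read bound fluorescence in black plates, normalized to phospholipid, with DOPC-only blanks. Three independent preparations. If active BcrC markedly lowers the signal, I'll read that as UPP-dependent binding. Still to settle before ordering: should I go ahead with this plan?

Following a UPP molecule through the procedure, I first find it in a dodecyl maltoside micelle, where BcrC should remove its terminal phosphate and leave undecaprenyl phosphate. BcrC is a membrane protein and could lose activity during purification, but TLC would reveal that before any binding is measured. The product keeps the long prenyl chain while losing the pyrophosphate that bacitracin grips through zinc, which makes it a well-matched comparison.

The lipid then passes through butanol and silica. Detergent could follow it into butanol and later disturb the liposomes, but repurification addresses this and should also remove the enzyme, so BcrC cannot keep acting or shield UPP during binding. The inactive-enzyme reaction covers bacterial lipids carried in with the protein. UPP could hydrolyze or be recovered less efficiently than the monophosphate, but conversion and recovery are checked after these steps. Losing UPP from the controls would also tend to shrink the difference rather than create one.

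Once extruded, both lipids should remain anchored in DOPC by their long chains. Some will face inward, but that applies to both preparations. Zinc is available for complex formation, and HEPES will not sequester it appreciably. Sucrose loading lets the vesicles pellet, and phospholipid normalization corrects for uneven recovery.

Finally, I consider the analogue itself. Its fluorophore might partition into membranes, which the DOPC blanks measure. Dephosphorylation also reduces negative charge, but the product remains anionic and bacitracin is not strongly cationic, so simple electrostatics seems an unlikely explanation for a marked loss across a titration. Weak binding to the monophosphate would leave some residual signal without undermining the comparison.

I would go ahead as planned. If TLC confirms conversion with comparable recovery, and only active BcrC markedly lowers the signal, I would be fairly confident in reading that as UPP-dependent binding in these membranes. The remaining risk of an artefact looks low.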